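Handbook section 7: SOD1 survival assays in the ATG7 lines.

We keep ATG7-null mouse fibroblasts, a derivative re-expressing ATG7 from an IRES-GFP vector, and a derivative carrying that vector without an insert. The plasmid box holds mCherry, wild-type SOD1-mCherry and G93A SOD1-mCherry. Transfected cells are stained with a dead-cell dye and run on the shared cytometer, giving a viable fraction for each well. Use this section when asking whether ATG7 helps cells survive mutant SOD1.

Express all three plasmids relative to the same line's reagent-only wells before comparing one plasmid with another. Cells with poor protein clearance can be killed by control constructs. Dividing by such a control removes that death from the result and makes the null and rescued lines look more alike than they are.

1. **Plate reagent without DNA, mCherry, wild-type SOD1 and G93A for every derivative.** Never borrow control values from a related line, since an insert-free GFP vector may itself sensitise cells. Add wild-type and untransduced null cells when you can, to reveal this.

2. **Include a 48-hour dye-exclusion reading.** Select mCherry-positive events in transfected wells so that you score expressing cells. Reagent-only wells have no mCherry and take just the other gates. Because those populations differ, verify your conclusion with one common set of gates.

3. **Record the raw reagent-only viability.** The reagent may harm the lines unequally, which normalising would conceal.

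4. **Calculate N = V(plasmid) / V(reagent only), where V is the viable fraction.** Include both controls. This is the essential step, because it makes their toxicity visible.

5. **Let N(mCherry) decide the denominator.** When it is about one in all lines, mCherry is acceptable and gives a closer population match. In any other case, report N and plot the controls next to G93A.

6. **Factor the result as N(G93A) = [V(G93A) / V(mCherry)] × N(mCherry).** Lines can agree on the first factor and differ widely on the second, so check both before writing that ATG7 has no effect.

7. **Match the claim to the comparison.** N is the whole cost of delivery and expression. Control toxicity relieved by ATG7 suggests general protection, while mutation-specific toxicity requires G93A to fall below wild-type SOD1.

This precaution rests on evidence from a single gene in fibroblasts. Step 4 tells you how much it matters in our stocks.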